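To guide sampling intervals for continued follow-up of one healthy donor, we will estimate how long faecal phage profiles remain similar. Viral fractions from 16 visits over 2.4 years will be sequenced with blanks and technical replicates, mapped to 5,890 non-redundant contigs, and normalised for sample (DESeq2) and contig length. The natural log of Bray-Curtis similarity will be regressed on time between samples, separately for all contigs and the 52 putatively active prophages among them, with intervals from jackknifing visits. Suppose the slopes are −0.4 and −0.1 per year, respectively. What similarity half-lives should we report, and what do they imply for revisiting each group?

A straight line in log similarity corresponds to exponential decay, with a half-life of ln 2 divided by the magnitude of the slope. The measurement responds to the distribution of mapped reads, so it mainly follows abundant contigs.

Residual bacterial DNA could supply prophage reads even if no particles were produced, making stable hosts look like stable phage output. Blanks would not reveal this. However, carryover would have to provide much of the abundance across those 52 contigs, which is unlikely for active prophages in a well-enriched viral fraction. Without particle production, coverage would be similar across each prophage and its bacterial flanks, which can be checked where flanking sequence is available.

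Technical noise also reduces similarity, but noise unrelated to the sampling gap mainly lowers the intercept. With no lasting turnover, the slope would be near zero. The technical replicates show how much of the initial dissimilarity is measurement error.

The prophage estimate does extend beyond the observations. Its fitted similarity falls only about 21% in 2.4 years, and an illustrative slope uncertainty of ±0.05 would allow half-lives of roughly 5–14 years.

The half-lives to report are about 1.7 years for all contigs and 6.9 years for the prophages, relative to the fitted intercepts, with transformed jackknife limits and the latter labelled as extrapolated. For the same proportional drift, prophages can be revisited about four times less often. Allowing a 20% decline, for example, suggests visits about every seven months for the whole profile and every two years for prophages in this donor.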